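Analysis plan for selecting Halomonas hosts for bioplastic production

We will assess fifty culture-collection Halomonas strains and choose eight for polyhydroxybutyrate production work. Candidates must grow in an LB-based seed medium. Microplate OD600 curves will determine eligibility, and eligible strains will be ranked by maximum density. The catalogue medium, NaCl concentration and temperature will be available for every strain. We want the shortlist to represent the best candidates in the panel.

Eligibility will be judged first in LB at 8% total NaCl, with 2% as the fallback. Using catalogue concentrations would eliminate about a fifth of strains before ranking, principally those listed at 5% or less. Because raising NaCl alone to 8% recovers about three quarters of these low-salt failures, excluding them as nutritionally unsuitable would remove valid candidates.

The primary medium will contain 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, including salt from any premix. Strains will be precultured in it at whichever of 28 °C and 37 °C lies nearer their recommendation. A parallel culture in the original medium will establish viability.

No frozen inoculum will be scored negative before day 14, as an overnight cutoff would miss slow starters. Strains with poor or absent growth will be repeated at 20 g total NaCl per litre. We expect the two media together to support roughly 95% of the panel.

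A positive score will require growth on subculture in the same medium, from OD600 0.05 against a matching blank. Those subcultures will supply the ranking data. Every value will carry its base medium and NaCl concentration, because strains that grow at both levels average about a quarter higher in maximum OD600 at 8%, with wide variation.

Double failures could reflect either poor revival or a need for a Marine Broth component. For each, washed cells from a single growing Marine Broth culture will be followed for up to 14 days in Marine Broth and in LB at recommended, 2% and 8% NaCl. Confirmed growth in any LB will confer eligibility. The rest will stay in Marine Broth for separate tests of sea salts, magnesium and pH, and a requirement will be reported only where adding the component restores growth.

We will select the eight hosts from all strains with a confirmed LB recipe, regardless of their catalogue salt preference.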